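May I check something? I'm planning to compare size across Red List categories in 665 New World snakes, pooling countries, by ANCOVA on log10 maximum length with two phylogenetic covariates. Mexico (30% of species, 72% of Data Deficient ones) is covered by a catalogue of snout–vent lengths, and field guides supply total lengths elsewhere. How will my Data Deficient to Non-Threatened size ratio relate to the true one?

I notice that the sources measure different things. Snout–vent length omits the tail, so Mexican species will be recorded as shorter, and they make up 72% of the Data Deficient group but probably only about a quarter of the Non-Threatened group.

If snout–vent length is roughly 80% of total length, the ratio of geometric means is multiplied by 0.8 raised to the difference in those shares, about 0.47, giving roughly 0.90. Two phylogenetic covariates would absorb this only insofar as they happen to track the source.

Might Mexican snakes also really differ in size? They might, but I have no reason to assume a large difference or a particular direction after allowing for ancestry, whereas the missing tails create a definite bias.

I therefore expect your ratio to be roughly 10% too low, so equal true sizes would appear as about 0.9, and any real smallness of Data Deficient species would be exaggerated. I would obtain total lengths for the Mexican species, or convert them using species- or genus-specific tail proportions. As a check, I would compare categories within each source or add a source term, which also absorbs a uniform regional difference.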